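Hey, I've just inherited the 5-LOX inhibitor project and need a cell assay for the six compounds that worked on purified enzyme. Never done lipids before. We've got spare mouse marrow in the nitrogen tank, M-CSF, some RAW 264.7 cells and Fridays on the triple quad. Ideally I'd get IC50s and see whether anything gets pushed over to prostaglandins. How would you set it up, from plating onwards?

I'd start with the marrow, since RAW cells make plenty of prostaglandins but little leukotriene. M-CSF macrophages can be weak too, particularly with ionophore, so spend your first Friday choosing a stimulus.

Grow the marrow for seven days in 20 ng/mL M-CSF, then plate 500,000 cells per well in 24-well plates overnight. Wash into 300 µL of HBSS with calcium and magnesium, add compound for 15 minutes, then stimulate at 37°C. In the pilot, compare 2.5 µM A23187 for 15 minutes with 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours, including broth-only and cell-free controls. Conditioned medium can give more 5-LOX and COX products, but results vary between labs and unpolarised cells may differ, so keep whichever works better, using one batch throughout. Also try adding 10 µM arachidonic acid, which boosts signal but can shift potency.

Stop with two volumes of cold methanol containing deuterated standards and store at −80°C. Spin, dilute below 15% methanol, acidify and extract on C18. Measure LTB4, 5-HETE, PGE2, PGD2 and TXB2 by negative-mode MRM, separating PGE2 and PGD2 chromatographically because they share transitions.

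Once stimulated signal is at least ten times your quantification limit, run eight half-log concentrations down from 30 µM in three independent preparations, keeping DMSO constant. Include unstimulated, vehicle and 10 µM zileuton controls, plus a viability check. For shunting, run a second plate primed with 100 ng/mL LPS for four hours to induce COX-2.

If leukotrienes stay low, get your IC50s from fresh human neutrophils, which give far more signal and suit hits against the human enzyme, and use resident peritoneal macrophages for shunting.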